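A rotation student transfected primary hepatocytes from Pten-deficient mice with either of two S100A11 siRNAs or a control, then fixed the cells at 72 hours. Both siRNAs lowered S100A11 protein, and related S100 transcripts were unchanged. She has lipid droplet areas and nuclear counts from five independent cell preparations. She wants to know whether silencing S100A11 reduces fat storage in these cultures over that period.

Compare each siRNA with the control from the same preparation. Total droplet area arises roughly as

area = cell number × preparation baseline × treatment effect.

Dividing by nuclear count adjusts for cell number, provided binucleation is similar across wells. Dividing again by the matched control cancels the baseline and leaves the treatment effect. Take the logarithms of the five ratios for each siRNA, calculate their mean and a t-based confidence interval with four degrees of freedom, and exponentiate. If both intervals lie below 1, conclude that silencing reduces storage.

Another factor would enter if knockdown had continued for a month or more in living liver. There, S100A10 protein can decline despite normal mRNA. Labs have mixed results on what that does to steatosis, so anyone moving into mice should check the protein and, if it drops, its effect in their model.

These cells were fixed after three days in culture, conditions under which S100A11 silencing leaves S100A10 protein intact. The usual validation is adequate, and she can report the ratios without an extra knockdown group.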